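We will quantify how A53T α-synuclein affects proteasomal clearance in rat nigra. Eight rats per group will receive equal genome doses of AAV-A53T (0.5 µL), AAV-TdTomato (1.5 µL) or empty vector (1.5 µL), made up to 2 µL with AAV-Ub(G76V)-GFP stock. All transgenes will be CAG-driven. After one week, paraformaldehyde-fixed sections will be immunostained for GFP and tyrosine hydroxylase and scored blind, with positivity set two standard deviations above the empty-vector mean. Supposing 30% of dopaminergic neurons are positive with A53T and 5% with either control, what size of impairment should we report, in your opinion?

I first want to work out what goes into each syringe. Making up to 2 µL means the A53T rats receive 1.5 µL of reporter stock, whereas both control groups receive 0.5 µL. The test vectors are matched for genomes, but the A53T group gets three times as much reporter virus.

The GFP level in a neuron is roughly its synthesis rate divided by its degradation rate constant. Tripling the reporter dose could therefore raise GFP about as much as cutting clearance by two thirds, and could also transduce more neurons. Uptake might saturate and soften that increase, but I have no reason to assume it does. Competition between co-injected vectors for entry or CAG transcription factors is probably smaller, and the agreement between TdTomato and empty vector argues against much promoter competition. That agreement says nothing about reporter dose, because both controls share the lower one.

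Is threefold enough to turn 5% into 30%? As a rough illustration, with a normal distribution, shifting the mean by just 1.1 standard deviations does that. If the control signal above background has a standard deviation around half its mean, an increase of about 55% would suffice. Even a much less than proportional response to the extra virus could therefore explain the entire result. The sixfold ratio of threshold crossings would not be a sixfold change in clearance in any case, and dividing it by three would not correct it.

I would report no size of impairment from this design, since 30% versus 5% could arise with entirely normal proteasomes. I would give every rat the same reporter dose, for example 0.5 µL, and bring the A53T mixture to 2 µL with 1 µL of vehicle. I would then check that reporter mRNA is comparable in dopaminergic neurons and compare GFP intensity distributions. Any remaining excess would support impaired clearance, although quantifying its rate would require a turnover measurement.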